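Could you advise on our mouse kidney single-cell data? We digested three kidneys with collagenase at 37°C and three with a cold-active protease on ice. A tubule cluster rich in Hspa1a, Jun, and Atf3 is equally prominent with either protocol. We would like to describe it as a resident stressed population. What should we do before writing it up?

Call its origin unresolved for now. Chilled cells can still transcribe heat shock and cold-specific genes, so both protocols could create this cluster. Evidence for that comes from one system, so test your kidneys. Repeat both digests with 10 mM 4-thiouridine for 30 minutes in darkness, alkylate with iodoacetamide, and identify new RNA by T-to-C conversions. Include unlabeled digests for background and, if feasible, kidneys homogenized after equally long labeling in intact mice. Heavy labeling confined to digests indicates induction. Remove molecules with at least two conversions and see whether the cluster survives unchanged clustering settings.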